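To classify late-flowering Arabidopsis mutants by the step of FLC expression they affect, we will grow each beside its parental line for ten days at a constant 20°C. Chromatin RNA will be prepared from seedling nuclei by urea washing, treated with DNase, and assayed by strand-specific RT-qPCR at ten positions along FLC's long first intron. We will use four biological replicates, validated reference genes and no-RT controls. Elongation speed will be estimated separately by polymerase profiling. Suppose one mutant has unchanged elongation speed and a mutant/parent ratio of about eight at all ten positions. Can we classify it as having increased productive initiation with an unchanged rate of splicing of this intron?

At steady state, the signal at an intronic position equals the rate at which polymerases pass it multiplied by the time that sequence remains on chromatin. That time comprises travel to the intron's end, followed by the wait for splicing and removal. DNase, no-RT controls and strand specificity deal with genomic DNA and antisense COOLAIR, and the measured elongation speed excludes a change in travel time.

An eightfold rise in productive initiation would multiply every position by eight. Slower splicing would instead add the same delay everywhere, raising the ratio most near the 3′ end, where the original lifetime is shortest. A flat profile therefore seems to favour initiation. However, this distinction works only when travel accounts for a substantial share of the lifetime, as it does in mammalian introns tens of kilobases long.

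FLC's first intron is long for Arabidopsis, but only about 3.5 kb. At an assumed 2 kb per minute, travel takes under two minutes. Suppose, for illustration, that the parental wait is ten minutes and the mutant's is 85, with initiation unchanged. The ratio would run from about 87/12, or 7.3, at the 5′ end to 8.5 at the 3′ end. Four qPCR replicates could easily report that as about eight throughout. A fourfold rise in initiation combined with a doubled wait would look flatter still. A parental wait of seconds would make the slope obvious, but that wait has not been measured.

The mutant therefore cannot yet be classified, because slower splicing or intron clearance could be mistaken for increased initiation. The planned polymerase profiling should also be used to compare normalized polymerase density across the FLC gene body. At unchanged speed, an eightfold increase would support the proposed classification, whereas a clearly smaller one would indicate that longer intron lifetime contributes.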